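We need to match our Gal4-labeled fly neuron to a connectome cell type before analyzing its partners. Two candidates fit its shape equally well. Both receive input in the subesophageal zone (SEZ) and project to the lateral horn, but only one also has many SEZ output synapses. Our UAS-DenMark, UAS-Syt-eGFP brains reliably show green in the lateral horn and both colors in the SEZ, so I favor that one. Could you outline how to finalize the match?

Keep both candidates for now. The only feature separating them is SEZ output, and your reporter can mimic exactly that. Green SEZ staining has been seen with this marker combination under unrelated drivers, which suggests expression without Gal4. It would look just as reliable as real terminals. The observation comes from a single laboratory, so your own stock needs testing.

1. Generate reporter-only flies by crossing the same stock to a strain with no driver. Stain and image them side by side with your experimental genotype, changing no settings. The match depends chiefly on this comparison.
2. Obtain a membrane-labeled single-cell clone to establish where the branches run.
3. In individual optical sections, look for puncta along those branches that clearly exceed the spread of control signal at the same position. Check the lateral horn too.
4. If convincing SEZ puncta remain, favor the candidate with local output.
5. If the controls reproduce the pattern, do not automatically choose the other candidate, because background can hide real terminals. Use tagged Bruchpilot-short with its own driverless control.

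Meanwhile, run the partner analysis for both cell types.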